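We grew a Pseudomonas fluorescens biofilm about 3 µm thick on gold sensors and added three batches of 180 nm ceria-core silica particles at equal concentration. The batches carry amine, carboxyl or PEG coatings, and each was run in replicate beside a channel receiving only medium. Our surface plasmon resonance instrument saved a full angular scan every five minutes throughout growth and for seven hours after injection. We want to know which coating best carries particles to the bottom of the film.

Each scan has a dip because light transfers energy to a plasmon, whose field reaches 300–400 nm above the gold. Write that region's refractive index as n + ik. The dip angle θ mainly follows n, while the minimum reflectivity R responds to k, which represents absorption and scattering.

Arriving particles raise n, but loosening replaces biomass with water, so Δθ ≈ S(Δn_particles − |Δn_loosening|), where S is the angular sensitivity. Loosening can dominate for roughly eight hours, lowering θ whether or not particles penetrate. Strongly scattering particles also raise k, making the dip shallower even while θ falls. R is therefore the better early indicator.

Fit each dip locally without rescaling, calculate ΔR = R(t) − R(t₀) from injection time t₀, and subtract the medium-only change. Rank coatings by the size and speed of a sustained rise beyond replicate variation. The waveguide feature near the total internal reflection edge is no substitute, since it can fade away.

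Restructuring also scatters light, and this approach has had little testing, so confirm depth by confocal imaging.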